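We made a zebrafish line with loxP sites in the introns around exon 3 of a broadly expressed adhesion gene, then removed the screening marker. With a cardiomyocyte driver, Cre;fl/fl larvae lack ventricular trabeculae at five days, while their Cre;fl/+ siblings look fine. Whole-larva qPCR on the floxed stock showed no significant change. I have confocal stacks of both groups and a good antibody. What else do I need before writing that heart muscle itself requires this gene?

A homozygous fish carries two engineered alleles in every cell, wherever Cre is expressed. If the insertions impair the gene, your comparison would look the same with Cre contributing nothing. Intronic sites can disturb regulation or RNA processing even after marker removal, and qPCR can detect RNA that makes no protein.

The deciding group is therefore Cre-negative fl/fl. Image these larvae at five days beside fl/+, Cre;fl/+ and Cre;fl/fl siblings. Detect transcript and protein on adjacent heart sections as trabeculation begins, making sure the antibody does not recognize a paralog. RNA without protein in Cre-negative fish points to a faulty allele. Also look for known null defects elsewhere, and check whether a Cre-free heterozygote incross yields 25% homozygotes, genotyping embryos if older ones are scarce.

If protein and trabeculae are normal without Cre, your claim is supported for the recombined lineage, which you should map with a reporter. If they are partly affected, credit Cre with only the extra defect. If both homozygous groups match, report a constitutive hypomorph whose site of action is unknown.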